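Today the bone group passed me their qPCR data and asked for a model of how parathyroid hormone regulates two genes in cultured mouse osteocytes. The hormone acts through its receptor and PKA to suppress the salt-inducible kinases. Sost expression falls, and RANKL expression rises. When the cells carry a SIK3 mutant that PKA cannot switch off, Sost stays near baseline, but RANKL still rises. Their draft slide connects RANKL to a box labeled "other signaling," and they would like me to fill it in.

Before naming anything for that box, I need to know whether it should exist. The mutant protects SIK3 alone, so the hormone can still suppress the other SIKs. If one of them normally restrains RANKL, I would get these same data. The Sost result only assures me that the construct can do SIK3's work.

I will first check which SIKs are expressed and inhibited here. Then I will apply two chemically different pan-SIK inhibitors without hormone and see whether RANKL rises. With hormone present, I will deplete the receptor and PKA in turn. A weaker rise would put RANKL below them, though PKA has many other substrates.

Most of my effort goes into separate SIK1, SIK2 and SIK3 knockdowns, each checked for specificity, with both transcripts measured in every sample. I will combine them if the singles are silent. Any isoform whose loss raises RANKL then gets tested as a PKA-resistant mutant during treatment.

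I will fill the box if confirmed pan-SIK inhibition leaves RANKL flat, or if protecting all relevant SIKs fails. Meanwhile, I will tell the group that SIK3 alone is insufficient and that family involvement remains open.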